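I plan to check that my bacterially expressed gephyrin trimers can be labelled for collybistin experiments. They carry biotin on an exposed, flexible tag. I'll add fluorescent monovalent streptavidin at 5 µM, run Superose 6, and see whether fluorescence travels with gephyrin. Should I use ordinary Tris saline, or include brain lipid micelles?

Use the ordinary buffer, for this reason. Testing binding with an isolated component can mislead when that binding relies on its natural setting. Antibodies against a malaria coat protein, for example, look weaker on coated beads than on parasites, possibly because the native coat presents its protein more densely.

Gephyrin has such a dependence. Its trimers form no complex with SH3-lacking collybistin that survives size exclusion. That assembly takes the higher oligomers or brain lipids, and does best with both, probably because it requires E domains to pair.

But the binding in your tube is between biotin and streptavidin. Its contacts all lie within streptavidin's pocket, it is extremely tight, and it owes nothing to membranes or neighbouring gephyrin. With the tag exposed, there is no missing support to restore. Mix the trimers with streptavidin, run them in Tris saline, and read fluorescence under the gephyrin peak as successful labelling.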